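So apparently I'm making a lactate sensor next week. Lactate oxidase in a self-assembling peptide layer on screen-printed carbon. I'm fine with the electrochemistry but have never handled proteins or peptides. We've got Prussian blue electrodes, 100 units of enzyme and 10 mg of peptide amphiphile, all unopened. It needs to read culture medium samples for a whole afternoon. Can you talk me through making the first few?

Mix the enzyme with preassembled peptide, drop it on the working electrode and lightly crosslink it so it lasts the afternoon. Treat these amounts as starting points, since amphiphiles vary.

Let both vials reach room temperature before opening. Dissolve 2 mg of peptide in 200 µL of water, bring it near pH 7 following the supplier's solubility advice, and leave it at least overnight, ideally three days, since unassembled peptide can inhibit some enzymes. Dissolve the enzyme in 100 µL of cold 10 mM HEPES, pH 7, giving 1 unit per µL. Pipette gently, because foaming damages proteins, and freeze 10 µL aliquots, ideally at minus 80 °C, thawing each only once.

Combine 10 µL of each and spread 3 µL per working electrode, avoiding the reference. Make four, plus one without enzyme. Let them dry for an hour at room temperature, then hold two enzyme electrodes and the blank over 25% glutaraldehyde in a closed container in the fume hood for 10 minutes. The untreated pair shows whether crosslinking helps. Rinse them all and refrigerate overnight in a humid box.

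Measure at about minus 0.05 V against the printed reference in 50 mM phosphate with 0.1 M KCl, pH 6.5 to 7, since Prussian blue needs potassium and degrades in alkali. Soak for 20 minutes, then calibrate with 0.025 to 1 mM L-lactate. Spent medium often contains 10 to 30 mM, so start with a 50-fold dilution. Check a spiked sample for recovery, run the blank electrode for interference, and measure fresh medium, as serum contains lactate.

Rehearse for four hours, reading a standard every five samples and recalibrating if it drifts over 10%. When the signal fades, test peroxide. A normal response points to lost or inactive enzyme, while a weak one points to the Prussian blue. If the enzyme seems weak from the start, even without crosslinking, compare it in solution with and without peptide. If the peptide inhibits it, pellet the assemblies in an ultracentrifuge and resuspend them in fresh buffer before adding enzyme. If the film sheds, add 1 µL of neutralized 0.5% Nafion on top, or fall back on enzyme crosslinked with BSA and glutaraldehyde.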